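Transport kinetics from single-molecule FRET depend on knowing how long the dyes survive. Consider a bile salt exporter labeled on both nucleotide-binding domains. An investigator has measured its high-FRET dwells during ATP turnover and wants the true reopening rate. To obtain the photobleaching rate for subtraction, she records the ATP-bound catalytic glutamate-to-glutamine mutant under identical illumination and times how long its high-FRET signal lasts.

That signal ends through either bleaching or opening. Such mutants can reopen as fast as wild type, so the subtraction could erase the very rate being sought.

First measure closed occupancy and dwell time for the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with saturating Mg-ATP and substrate. Score reversible drops separately from irreversible signal loss. Neither trap is universal, and an acceptable one must clearly prolong closure. If neither persists through the recording, calculate k_bleach as bleaching events during closure divided by total closed time, censoring segments at opening.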